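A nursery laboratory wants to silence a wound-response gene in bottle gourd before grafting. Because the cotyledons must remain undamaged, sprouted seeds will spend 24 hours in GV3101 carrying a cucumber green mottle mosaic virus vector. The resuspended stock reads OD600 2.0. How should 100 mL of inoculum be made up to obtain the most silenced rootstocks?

Usable yield equals seeds treated × fraction surviving × fraction of survivors silenced. Adding bacteria initially improves delivery, but prolonged heavy exposure may stress seedlings or trigger defences. Although that mechanism is unproven, yield often peaks at low density, and the leaf-infiltration standard of 1.0 can reduce it severalfold.

Aim for OD600 0.4. Dilution conserves cells, so stock volume = 100 × 0.4 / 2.0 = 20 mL, topped up with 80 mL of buffer. Soaking alone can suffice. Since this optimum has limited support, check yields from 0.2 to 1.0.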